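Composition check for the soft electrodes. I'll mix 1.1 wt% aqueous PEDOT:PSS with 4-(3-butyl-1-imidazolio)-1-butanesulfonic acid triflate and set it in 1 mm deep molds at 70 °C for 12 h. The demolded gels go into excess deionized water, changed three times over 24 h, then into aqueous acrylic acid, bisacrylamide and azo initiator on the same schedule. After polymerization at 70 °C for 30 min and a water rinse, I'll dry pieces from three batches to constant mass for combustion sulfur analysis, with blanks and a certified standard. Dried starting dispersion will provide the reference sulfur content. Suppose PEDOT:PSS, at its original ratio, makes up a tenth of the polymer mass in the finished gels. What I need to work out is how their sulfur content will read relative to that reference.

The dried gels should read about one tenth of the reference. For a typical dispersion whose solids contain roughly 19 wt% sulfur, that means roughly 1.9 wt%. Acrylic acid, bisacrylamide and the azo initiator add no sulfur, so they simply dilute the PEDOT:PSS.

The ionic liquid contains sulfur in both ions and would raise the reading if much stayed behind. However, small molecules diffuse out of a 1 mm gel in roughly an hour or less, and these gels get repeated bath changes over two days. Binding is also unlikely to retain much. In water, the cation loses its sulfonic acid proton and becomes a net neutral zwitterion, with little reason to stay as a counterion to PSS. Triflate is repelled by the negatively charged network, and the excess PSS already balances the positive charge on PEDOT.

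Any remaining traces should be small beside the polymer's own sulfur. I will therefore expect a gel-to-reference ratio near 0.10 on a dry mass basis in all three batches.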